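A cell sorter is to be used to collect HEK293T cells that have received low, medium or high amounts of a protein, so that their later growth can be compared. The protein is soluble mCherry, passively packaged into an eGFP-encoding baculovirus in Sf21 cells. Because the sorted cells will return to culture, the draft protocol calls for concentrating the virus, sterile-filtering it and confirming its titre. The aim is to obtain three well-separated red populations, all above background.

Question 1. Which step works against that aim, and would the titration expose it?

Answer. The harmful step is filtration of the concentrate. In this system it severely reduces mCherry delivery, which pushes the cells towards background and leaves less room for three gates. Titration would not expose the damage, because the eGFP titre barely falls. Titre counts successful gene transfers, and a stock can remain good at those while carrying protein poorly. The loss occurs in the stock, so it matters just as much for sorting as for analytical cytometry.

Question 2. How should the virus be prepared, given that the cells must stay uncontaminated?

Answer. Filter early and rely on aseptic handling afterwards. First, centrifuge the Sf21 culture for 10 minutes at 4,000 × g. Second, put the still-dilute supernatant through 0.45 µm PVDF into a sterile vessel. Third, transfer it to sterile tubes and pellet the virus for 90 minutes at 80,000 × g. Fourth, working in the cabinet, resuspend the material from each 35–38 mL in 1 mL of ice-cold sterile PBS at pH 7.4. Stop there, with the concentrate unfiltered. This routine gives good delivery of both protein and DNA. Swapping in another kind of final filter is no substitute, since no particular membrane is known to spare the cargo.

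Question 3. What should be measured, and when should the cells be sorted?

Answer. The stock needs to be judged on two readings. Delivered mCherry peaks at 4–8 hours and shows how much protein has arrived, while eGFP peaks at 24 hours and shows gene delivery. Only the first is a basis for these gates. Treat the cells with unfiltered concentrate, reserve a parallel well for the next day's eGFP reading, set the background with untreated cells, and sort the three red populations at about six hours.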